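"It grew, so its chitin wasn't restored" is an easy mistake with yeast on calcofluor, a dye that inhibits cells with chitin in their walls. On rich medium, a moderate dose catches strong restoration but can miss partial restoration. Buffered synthetic medium uncovers it, possibly because cells make more chitin there.

Any test pitched at strong responders can return a flat negative for weaker ones, including tests run in this facility.

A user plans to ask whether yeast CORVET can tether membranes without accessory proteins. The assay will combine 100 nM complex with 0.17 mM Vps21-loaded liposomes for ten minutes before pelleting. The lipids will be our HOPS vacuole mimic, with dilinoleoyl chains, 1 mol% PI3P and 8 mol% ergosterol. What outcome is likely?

A yes-or-no question is being put at a single strength borrowed from another target, so a higher threshold will pass for inability. HOPS matches the strongly restored strain, CORVET the partly restored one, and the lipid mix the plate. Expect little tethering, and perhaps a needless search for a missing partner protein.

With the yeast plates, the medium is what you change. Here you should preserve the background and raise the dose, because CORVET is known to tether efficiently at about 10 mol% PI3P. Ask us for that level, with PC cut to 37.6 mol%, and run a Rab-free control. Retain every other component of the dilinoleoyl mimic, as PC/PE alone fails even with that much PI3P.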